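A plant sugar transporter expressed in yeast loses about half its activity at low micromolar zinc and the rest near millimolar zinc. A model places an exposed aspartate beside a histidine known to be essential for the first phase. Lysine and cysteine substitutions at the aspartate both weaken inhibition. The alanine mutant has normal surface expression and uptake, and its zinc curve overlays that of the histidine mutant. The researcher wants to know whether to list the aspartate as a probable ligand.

Begin with how the two phases arise. Suppose a fraction f of activity is inhibited with midpoint K1, and the remainder with a much higher midpoint K2. Adding the surviving activities, relative to the zinc-free rate, gives

v/v0 = f/(1 + [Zn]/K1) + (1 − f)/(1 + [Zn]/K2).

Removing an important ligand should push K1 upward or f toward zero. In the limit, only background inhibition remains, which is what the histidine mutant displays.

An assignment becomes suspect when alanine leaves the curve unchanged and the claim rests on lysine or cysteine. Those residues can alter inhibition through distant charge effects or new contacts. Here, however, alanine itself reduces the curve to background in a working, properly delivered transporter, so the ordinary reading applies.

Fit the curves, confirm that one component describes the alanine mutant, and list the aspartate as a probable ligand. Mutational assignments have a mixed record across labs, so check the contact against a zinc-bound structure when one is available.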